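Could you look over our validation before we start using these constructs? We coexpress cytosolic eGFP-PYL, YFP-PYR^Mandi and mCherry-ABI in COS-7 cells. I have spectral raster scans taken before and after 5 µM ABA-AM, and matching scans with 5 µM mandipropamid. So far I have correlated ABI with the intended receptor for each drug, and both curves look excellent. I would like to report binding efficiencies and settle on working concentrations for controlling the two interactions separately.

First analyze the pair you skipped in each treatment. PYR^Mandi was engineered from an ABA receptor, and at 5 µM ABA-AM you should expect it to bind ABI weakly despite competition from PYL. Mandipropamid should leave PYL undetectably bound. Excellent intended curves cannot reveal this one-way leak.

1. Keep cells whose three intensities are within threefold of one another.
2. For each pair, calculate max(Gij/Gi, Gij/Gj), where Gij is the cross-correlation amplitude and Gi and Gj are the autocorrelation amplitudes.
3. Fit each cross-correlation with a diffusion model. Retain small signals with meaningful parameters, and assign zero when noise prevents meaningful convergence.
4. Subtract the unlinked-fluorophore value and normalize to tandem fusions, using controls from the same day.
5. Most importantly, repeat with decreasing ABA-AM, following both receptors. Around 200 nM, expect unwanted binding below roughly a tenth, with useful PYL recruitment remaining.

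Choose each drug's concentration separately, since equal doses need not give equal binding. The evidence for 200 nM is modest, so let your titration decide.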